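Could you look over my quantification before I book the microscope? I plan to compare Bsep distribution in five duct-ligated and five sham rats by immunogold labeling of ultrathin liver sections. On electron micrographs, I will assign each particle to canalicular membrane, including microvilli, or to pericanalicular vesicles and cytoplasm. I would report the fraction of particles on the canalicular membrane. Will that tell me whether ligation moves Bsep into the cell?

Your electron micrographs resolve microvilli, lumen and vesicles directly, and that makes the fraction appropriate. An inside/total fraction performs poorly when it comes from confocal Bsep intensity profiles, where signal at the tight junctions divided by nearby cytoplasmic signal distinguishes ligated tissue better. You will be assigning particles to visible structures, so no central intensity has to stand in for membrane content.

Sample canaliculi systematically from a random start, without regard to how heavily they are labeled, and code the images so that you count blind. Decide beforehand how close a particle must lie to a membrane to be assigned to it, and use the same depth of pericanalicular cytoplasm throughout. Label both groups together, with a negative control for background. Record membrane length too, so that you can describe any loss of microvilli alongside the redistribution.

For each rat, divide the particles on canalicular membrane by all particles counted in the sampled region. Compare the groups with the rat as the unit, and report the membrane fraction as you planned.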